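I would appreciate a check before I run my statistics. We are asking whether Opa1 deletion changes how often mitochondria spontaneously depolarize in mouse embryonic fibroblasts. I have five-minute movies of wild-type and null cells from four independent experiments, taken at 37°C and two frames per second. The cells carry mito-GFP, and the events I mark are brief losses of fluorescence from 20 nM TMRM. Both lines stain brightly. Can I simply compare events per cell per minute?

Yes, that comparison answers your question.

Event counts can mislead when the events are mitoflashes seen with a pH probe such as mito-SypHer. A flash is a response to depolarization, and OPA1 loss can nearly remove it while the voltage drops carry on. Such experiments need simultaneous TMRM and SypHer, detection in TMRM, and reporting of both drop frequency and the fraction that flash. Your events already come from TMRM, so counting them does not depend on any pH response. Go ahead with the movies you have.

1. Mask the genotype labels and set a detection threshold from baseline noise, applying the same rule to both lines. No standard cutoff exists.

2. Mark each abrupt, reversible loss of TMRM. When a stretch of network dims all at once, enter it as a single event.

3. Look at GFP at the same time and place, and discard cases where the mitochondrion left the focal plane.

4. Divide each cell's count by its five minutes of observation. Keep polarized cells without events in the dataset as zeros.

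5. Check how much data you have. Roughly 60–200 depolarizations per genotype is a reasonable target, and four experiments meets the usual minimum of three.

6. Average the cell rates for each genotype within each experiment, then compare genotypes with experiments as the replicates. Report the difference with its confidence interval, and show the individual cells.

Call the outcome depolarization frequency. A lower rate in the null cells would indicate that events start less often, while similar rates with a narrow interval would indicate that initiation is preserved.

Laboratories have not all reached the same findings about these events, so let your own controls guide the interpretation. Check that the wild-type rate is reasonably consistent between days and that your conclusion survives a modest change of threshold.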